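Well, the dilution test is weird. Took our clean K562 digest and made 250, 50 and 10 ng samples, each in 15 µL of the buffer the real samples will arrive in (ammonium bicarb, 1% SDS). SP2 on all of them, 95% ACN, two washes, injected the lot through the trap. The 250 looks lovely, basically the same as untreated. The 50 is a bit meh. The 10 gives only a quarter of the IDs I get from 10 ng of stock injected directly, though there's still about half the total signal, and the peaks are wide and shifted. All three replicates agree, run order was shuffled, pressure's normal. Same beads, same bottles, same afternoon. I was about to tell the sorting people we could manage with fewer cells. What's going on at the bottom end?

My best bet is residual SDS. SP2 copes with 1% at 250 ng, but at 10 ng aim for 0.1% or less, since similar carryover means 25 times more SDS per peptide. It binds peptides and alters retention, and simple losses wouldn't give wide, shifted peaks. Losses on beads and plastic probably explain some missing signal, with smearing costing further IDs.

If your direct injection bypassed the trap, first run 10 ng of stock through it in the same volume and solvent. Then compare 10 ng cleaned from SDS-free buffer with 10 ng spiked into the eluate of an SDS buffer blank taken through SP2. If only the spiked blank has bad peaks, it's SDS. If both do, suspect leftover acetonitrile or something from the beads, and remove the last wash more thoroughly. Sharp but weak peaks from the SDS-free sample measure your handling loss.

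If you're stuck with 1% SDS, try three or four washes with full resuspension and a tube change, or protein-level SP3 before digestion. Better still, ask whether they can sort into a few microlitres of about 0.05% DDM in bicarb, so you can heat, digest in the same well and skip cleanup. Eluting in 0.015% DDM also reduces sticking.

Once the SDS is down, try adding 0.01 to 0.1% PEG before SP2 (equal parts PEG 200, 400, 600, 3000, 4000 and 8000). Though normally a contaminant, it can more than offset cleanup losses, probably by stopping hydrophobic peptides sticking. Traces survive, so keep the trap. The benefit is uncertain for your samples, so compare 0, 0.01 and 0.1% in triplicate and use the lowest that works.

Don't promise fewer cells yet. Ask for roughly 250 ng worth until a repeat series, including real sorted cells, holds up.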